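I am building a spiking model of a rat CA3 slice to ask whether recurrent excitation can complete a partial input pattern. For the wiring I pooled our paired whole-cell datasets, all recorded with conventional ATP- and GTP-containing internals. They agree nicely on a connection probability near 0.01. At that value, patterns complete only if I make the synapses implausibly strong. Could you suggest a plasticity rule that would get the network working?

All your datasets used ATP and GTP, so their agreement could reflect a shared bias. Nucleotides spilled from approaching pipettes may mask CA3 connections even in clean recordings, leaving your model with severalfold too few inputs. Before adding plasticity, rerun with realistic weights at 0.05 per ordered pair, probably still an underestimate, and sweep from 0.01 to 0.15. Report where completion begins. Evidence for masking is limited, so ask your experimentalists to compare connection rates with and without both nucleotides in interleaved, matched slices, using roughly 500 directions each.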